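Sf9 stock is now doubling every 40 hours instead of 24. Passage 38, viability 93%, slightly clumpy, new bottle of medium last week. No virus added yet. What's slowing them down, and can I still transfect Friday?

The new medium is my first suspect, given the timing. I'd transfect Friday only if they're back to doubling in under about 30 hours with at least 95% viability. Sluggish cells will often still give virus, but at a lower titre.

Check that the bottle is the same formulation, is in date, was stored cold and dark, and received any usual supplements. Today, spin some cells at 100 × g for five minutes and seed two flasks at 1 million per mL, one in that medium and one in a lot that's working for someone else. Count daily. After 48 hours, healthy cells should approach 4 million per mL, whereas your current rate gives about 2.3 million. If only the borrowed medium helps, replace your bottle, and allow a passage or two for full recovery.

If both lag, age is next, since passage 38 is beyond the 30 or so at which many labs retire Sf9. Thaw an early vial now into trusted medium regardless, because it will need one to two weeks before it's ready.

Culture conditions are the other common cause. Confirm 27 to 28 °C with a separate thermometer and, assuming shake flasks, use about 120 to 140 rpm with vented flasks no more than a third full. Split by about 4 million per mL, as one overgrown weekend can leave cells slow and clumpy. Look under the microscope too. Microbes, or swollen cells suggesting stray baculovirus, mean discarding the culture, and persistent unexplained slowness warrants a mycoplasma test.

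If they recover by Friday, let the clumps settle briefly, take cells from above them, and plate about 0.8 million per well in a six-well plate. Include an untransfected well, because poor growth can pass for infection. If they're borderline and you only need initial virus, trying costs little, but save enough DNA to repeat with the fresh thaw.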